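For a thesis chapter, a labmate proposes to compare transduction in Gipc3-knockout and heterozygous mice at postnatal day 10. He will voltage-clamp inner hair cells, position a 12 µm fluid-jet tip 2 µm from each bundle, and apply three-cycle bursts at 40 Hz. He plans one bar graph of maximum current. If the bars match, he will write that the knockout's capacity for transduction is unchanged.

Matching bars would hide current that the knockout cells can produce. Their bundles carry extra rows of thick stereocilia, and although a sinusoid gives an apparent maximum close to the control value, it evokes more after an excitatory offset step. In all likelihood, the sinusoid by itself fails to recruit some working channels. A stronger jet is a poor answer, since these bundles can move reluctantly and then split under high drive, losing current.

The essential change is to put a step between two identical bursts in both genotypes.

1. Keep the planned tip, distance and frequency. Bring the drive up until the peaks flatten, but stay below the level that separates rows.
2. Give three cycles, a step toward the tallest row, and three more cycles at the original amplitude.
3. A reasonable way to try sizing the step is to begin small and enlarge it until the second response grows no further, watching the bundle throughout.
4. Mix in burst pairs without the step, so that an effect of repetition is not credited to it.
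5. Apply the same small stimulus before and after to look for persistent change.
6. Exclude sweeps that follow row separation, and treat peaks that never flatten as lower bounds.
7. For each cell, divide the average second-burst response by the average first-burst response, and compare that ratio between genotypes.

If his recordings bear it out, he can safely write, "Currents were similar with the sinusoid alone, but knockout currents increased after an excitatory step, probably reflecting incomplete channel opening during the first burst." Writing "the extra rows carry the added current" would go too far, because altered adaptation or mechanics might enlarge the response of the ordinary rows.

He should replace the single comparison with both currents and their ratio, and drop the claim of unchanged capacity.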